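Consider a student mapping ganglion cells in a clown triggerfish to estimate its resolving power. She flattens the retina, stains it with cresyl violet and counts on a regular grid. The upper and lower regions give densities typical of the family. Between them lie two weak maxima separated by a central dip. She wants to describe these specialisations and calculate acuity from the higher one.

She must first suspect the preparation. Thick vitreous can adhere most firmly along the central meridian, blocking stain where cells are densest. An unbroken streak may then appear divided, at perhaps half or a third of its height, despite correct peripheral counts. She should compare staining in the dip and maxima with the periphery. Pale tissue is missing data and calls for another retina, thoroughly cleared of vitreous without scraping. Because the pattern alone does not prove the cause, two maxima remain acceptable if they recur in clean, evenly stained specimens.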